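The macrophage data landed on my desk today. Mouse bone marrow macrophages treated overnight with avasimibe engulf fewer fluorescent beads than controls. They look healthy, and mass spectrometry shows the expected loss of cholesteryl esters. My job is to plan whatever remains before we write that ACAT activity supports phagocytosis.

That sentence could name the wrong enzyme. Limited evidence from activated human CD4+ T cells says avasimibe also curbs glucosylceramide synthase, so I need to check our macrophage plasma membranes for lost hexosylceramide and any extra ceramide. Alongside avasimibe and vehicle, I'll test uptake with eliglustat, which selectively blocks the synthase, and pactimibe, dosed to remove esters equally. A defect with eliglustat but not pactimibe points to the synthase. The reverse, with steady sphingolipids, supports ACAT. Matching the older synthase inhibitor D-PDMP wouldn't settle it, because that drug can itself trap cholesterol in lysosomes.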